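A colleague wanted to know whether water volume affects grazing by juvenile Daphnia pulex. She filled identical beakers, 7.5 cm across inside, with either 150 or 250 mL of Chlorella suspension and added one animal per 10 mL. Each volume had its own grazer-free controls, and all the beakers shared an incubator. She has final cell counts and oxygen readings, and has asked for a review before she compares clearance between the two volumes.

Filling one kind of beaker to different levels is the usual design, but it changes shape along with volume. Her ratio of water depth to diameter, r, rises from 0.45 to 0.75. At higher ratios Daphnia rest more, swim more slowly and clear less water, probably because they spend longer climbing against gravity and meet less food. Good oxygen readings and control corrections cannot remove this, because grazing itself changes. Had she added volume by widening, she might well have seen the opposite trend.

She should repeat the assay at constant r, choosing diameter D = (4V/(πr))^(1/3) and depth h = rD, with volume V in millilitres and lengths in centimetres. At r = 0.45, 250 mL needs a vessel 8.9 cm wide, filled to 4.0 cm. Animal size, stocking density, starting food and mixing should stay equal, with about six grazed vessels and six controls per geometry.

This scaling has not been directly tested and still alters absolute depth. Ideally, she would also run both volumes at r = 0.75 and test whether the volume effect depends on the ratio.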